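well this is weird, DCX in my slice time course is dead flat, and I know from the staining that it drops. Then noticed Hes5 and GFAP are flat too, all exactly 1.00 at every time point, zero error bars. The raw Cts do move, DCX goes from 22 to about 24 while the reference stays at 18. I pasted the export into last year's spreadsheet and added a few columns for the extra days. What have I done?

You've almost certainly got each sample being used as its own calibrator. Subtracting a ΔCt from itself gives a ΔΔCt of zero, and 2 to the power of zero is exactly 1, for every gene and replicate, hence no error bars. Your data look fine. DCX's ΔCt goes from 4 to 6, so the late value should be about 0.25, a fourfold drop that fits your staining.

Click a late DCX cell in the ΔΔCt column and see which cells it uses. It should take that sample's ΔCt and subtract the mean day 0 ΔCt for the same gene. The likeliest slip is that the calibrator reference wasn't locked and moved along when you filled the new columns. Lock it with dollar signs, so that it reads something like =F10-$C$20, where C20 holds that gene's baseline mean, and fill again. Each gene needs its own baseline cell.

If that formula is right, look one step earlier. A ΔCt of zero everywhere means that the pasted layout has the sheet subtracting the reference from itself, or the target from itself. A ΔCt of 4 everywhere means that all the days are reading the same input cells. If the ΔCts and fold changes are both correct, the chart is pointing at the wrong range. Typing 30 over one late DCX Ct in a copy will show you where the change stops carrying through.

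If it isn't obvious within ten minutes, rebuild the sheet with one row per sample and gene, and columns for mean Ct, reference Ct, ΔCt, ΔΔCt and fold change. New days then just add rows. Once it's fixed, individual day 0 samples should scatter around 1, with a geometric mean of 1. Run your statistics on the ΔCt values, and check the formulas in last year's original if any figures came from it.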